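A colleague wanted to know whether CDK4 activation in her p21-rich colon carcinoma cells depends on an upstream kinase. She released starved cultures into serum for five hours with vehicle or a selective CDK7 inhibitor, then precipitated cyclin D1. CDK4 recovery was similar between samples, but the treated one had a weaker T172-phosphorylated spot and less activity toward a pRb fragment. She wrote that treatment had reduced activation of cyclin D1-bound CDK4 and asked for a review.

These signals arise from the phosphorylation that CDK4 acquired in the cell and kept through lysis and washing. They reflect all the CDK4 on cyclin D1, whether or not p21 is attached.

That pooling can mislead after cells receive palbociclib. The drug washes away, and active kinase apparently persists in p21-free complexes, so a cyclin precipitate can look unaffected while a p21 precipitate loses activity.

Her compound, however, inhibits CDK7, the kinase that supplies the activating T172 phosphorylation. Blocking it lowers that phosphorylation in cyclin precipitates too, and washing the beads does not put the phosphate back. The usual reading is right.

She should quantify the most acidic CDK4 spot as a fraction of total CDK4, divide kinase activity by recovered CDK4, and compare both values with vehicle across independent cultures. Recovery should be reported alongside them. Her conclusion about cyclin D1-bound CDK4 stands as written, and she needs no additional p21 precipitation to support it.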